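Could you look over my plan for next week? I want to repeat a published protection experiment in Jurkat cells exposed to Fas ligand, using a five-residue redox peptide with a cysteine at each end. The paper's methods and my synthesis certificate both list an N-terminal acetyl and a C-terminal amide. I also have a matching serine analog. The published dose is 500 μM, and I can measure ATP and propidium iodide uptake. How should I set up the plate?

Viability after treatment with a short peptide ending in cysteines depends on its terminal chemistry as well as its residues. Trouble arises when a result obtained with capped ends is borrowed for a peptide with free ends, which can damage cells at hundreds of micromolar. Your peptide is acetylated and amidated, just like the published one, so go ahead with the material you have.

1. Reduce it with dithiothreitol for 30 minutes at 37°C, using at least one molecule per disulfide. Match the carryover in all controls.
2. Run the usual peptide-only titration from about 10 to 600 μM under your assay conditions.
3. Calculate viability as 100 × (treated − blank)/(untreated − blank), and keep doses that leave roughly 90% or more.
4. Add those doses together with Fas ligand. Include untreated, ligand-only and serine analog wells, plus cell-free blanks.
5. Read both ATP and dye uptake.

If ATP is preserved and fewer cells take up dye than with ligand alone, you can read that as protection.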